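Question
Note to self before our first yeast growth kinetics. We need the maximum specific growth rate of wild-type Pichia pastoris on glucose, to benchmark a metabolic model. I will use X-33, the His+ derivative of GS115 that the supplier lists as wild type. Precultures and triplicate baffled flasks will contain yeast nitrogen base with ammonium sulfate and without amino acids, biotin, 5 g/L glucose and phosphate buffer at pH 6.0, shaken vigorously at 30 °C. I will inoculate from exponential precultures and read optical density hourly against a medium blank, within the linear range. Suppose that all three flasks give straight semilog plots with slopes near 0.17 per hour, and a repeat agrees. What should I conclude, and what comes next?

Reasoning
I would be writing down 0.17 per hour, a doubling time of about four hours. For that to be the wild-type maximum, optical density must track biomass, the flasks must allow unrestricted growth, and X-33 must grow like a true wild type.

Changing cell size could distort optical density, but exponential precultures and straight plots within the linear range argue against it. Oxygen shortage, acidification or glucose depletion should bend the curves as density rises, and I have baffles, buffer and modest sugar. Biotin is supplied. I believe the slope.

That leaves the strain, which every replicate shares. I know as background that GS115 came from chemical mutagenesis of NRRL Y-11430 and carries a defective HIS4 gene. Making it His+ restores growth without histidine, but does not show that histidine synthesis runs at full capacity, and it does not remove the other mutations. My medium has no amino acids, so a partly restored pathway could set the pace. That would give perfectly straight, reproducible plots at too low a rate. The supplier's label could be adequate for protein expression while misleading me into tuning a metabolic model to a laboratory defect.

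I have no evidence yet that this is happening, and 0.17 is plausible enough for this yeast that I could easily accept it unchallenged. Another repeat would not help. Adding histidine to X-33 alone would be ambiguous, since a supplement might help any strain, and no response would leave other mutations untested. I need the unmutagenized ancestor beside it.

If the ancestor is faster and histidine closes the gap, incomplete restoration is the likely cause. If the gap persists, I will suspect the wider genetic background. If the strains match, my number stands.

For now I can confidently conclude only that X-33 grows at 0.17 per hour in this medium. Next I will grow it alongside NRRL Y-11430 under the same conditions, each with and without histidine, and use the ancestor's unsupplemented rate as the benchmark.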